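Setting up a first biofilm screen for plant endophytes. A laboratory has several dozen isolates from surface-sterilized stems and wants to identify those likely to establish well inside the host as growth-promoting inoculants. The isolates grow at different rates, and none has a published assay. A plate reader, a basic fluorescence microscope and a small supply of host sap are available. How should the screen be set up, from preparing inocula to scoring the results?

Use a 96-well crystal violet assay as a first pass, paired with microscopy on host tissue in sap, because biofilm on plastic is an uncertain guide to colonization. Identify the isolates by 16S sequencing first, to remove likely pathogens, and freeze glycerol stocks.

Grow each from a single colony to early stationary phase in half-strength tryptic soy broth or R2A broth, starting slow growers earlier. Wash and dilute to an OD600 of 0.05 in both that broth and a minimal medium containing the host's main sugars or organic acids. Load four 100 µL wells per condition in untreated polystyrene plates, with blanks and a known biofilm former on each, and fill the outer wells with water. Incubate statically at 28°C, using separate plates for 24, 48 and 96 hours, and repeat on three different days.

Read OD600 and note pellicles or clumps, then rinse gently three times. Stain with 125 µL of 0.1% crystal violet for 15 minutes, rinse, dry, elute in 150 µL of 30% acetic acid and read at 590 nm. Count readings more than three standard deviations above the blank mean as positive. Rank by peak blank-corrected signal and plot it against growth, since simple ratios flatter poor growers.

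Save the sap for the tissue test, since a vessel colonizer can grow in sap yet barely attach to bare plastic or glass. Incubate each isolate with a sterile stem sliver in 100 µL of filter-sterilized sap for 48 to 96 hours, rinse, stain with SYTO 9 and score coverage from 0 to 4 in five fields, blind to identity. Uninoculated slivers reveal autofluorescence. If that hides the cells, try glass coated with dopamine-conjugated carboxymethyl cellulose to mimic the vessel wall. It may not help every isolate, so include bare glass and cell-free coated controls. If sap is short, use minimal medium and confirm the best in sap. Include isolates that failed on plastic, as some attach only to plant surfaces.

Take about eight into seedlings, favouring tissue attachment but including two poor scorers to test the screen's value. Use marked strains to distinguish them from residents, and after three to four weeks choose on counts from surface-sterilized stems and plant dry weight against mock-inoculated controls.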